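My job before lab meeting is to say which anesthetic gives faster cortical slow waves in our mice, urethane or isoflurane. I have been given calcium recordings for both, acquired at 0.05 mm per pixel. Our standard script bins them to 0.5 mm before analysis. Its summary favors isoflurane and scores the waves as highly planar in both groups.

I should return to the unbinned movies and coarsen them gradually to 0.5 mm, finding transitions and waves anew at every level. For each anesthetic, I will plot local speed, the inverse magnitude of the arrival-time gradient, against pixel size.

Binning lets differently aimed gradients cancel, so whichever drug makes more convoluted waves can gain enough apparent speed to overtake the other. Those planarity scores cannot clear the script, because binning raises them too. I will name a winner only if it holds toward small pixels. If the curves cross, my slide will say the ranking is scale-dependent.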